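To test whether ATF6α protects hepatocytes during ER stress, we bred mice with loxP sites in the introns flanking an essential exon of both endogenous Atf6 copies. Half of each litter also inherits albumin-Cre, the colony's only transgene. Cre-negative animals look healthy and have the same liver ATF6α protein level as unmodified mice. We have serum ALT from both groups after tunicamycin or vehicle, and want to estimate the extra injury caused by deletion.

Serum ALT rises as damaged hepatocytes leak the enzyme, so each reading reflects baseline leakage, the challenge, and any protection lost through deletion. The Cre-negative group reveals the normal response provided that its pathway is intact.

That condition can fail when a wild-type transgene rescues a homozygous mutant. A modest supply of good protein, competing with mutant protein, may sustain health yet fail under stress. Such designs need control littermates with an endogenous wild-type allele.

Here, the Cre-negative mice already make normal amounts of wild-type protein from both native copies, and no mutant protein competes. They are the right controls.

Write mean log ALT as b for vehicle-treated controls and b + s for challenged controls. For deleted mice, write b + g with vehicle and b + g + s + d with challenge. Subtraction gives:

d = (deleted challenged − deleted vehicle) − (control challenged − control vehicle).

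Fit log ALT against genotype, treatment, and their interaction, accounting for litter. Report the interaction, d, with its confidence interval. Back-transforming it gives the factor by which deletion multiplies the ALT response.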